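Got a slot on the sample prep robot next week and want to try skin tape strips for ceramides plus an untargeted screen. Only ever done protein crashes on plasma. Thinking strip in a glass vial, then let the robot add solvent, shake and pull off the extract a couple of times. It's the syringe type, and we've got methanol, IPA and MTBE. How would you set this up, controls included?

Your plan should work, but I'd use methanol and leave out the MTBE. The main difficulty is the adhesive, which MTBE swells or dissolves, giving polymer background, ion suppression and a sticky syringe. Methanol recovers skin ceramides reasonably well with less glue.

Use one lot of a standard tape such as D-Squame. Press for 5 to 10 seconds with consistent pressure, discard the first strip, and compare the same site and depths across people, with no moisturizer for 24 hours. Curl each strip against the vial wall, sticky side inward and clear of the needle. Add deuterated ceramide standards, ideally a skin-specific mix, then enough methanol to cover it, about 1.5 mL in a 2 mL vial. Shake for 30 minutes at room temperature, draw off slowly, and repeat for 10 minutes. Pool in a 4 mL vial, dry under nitrogen and reconstitute in 150 µL of 1:1 methanol/IPA. Spin and transfer to an insert. Start with a C18 column and ammonium formate in positive mode, running long enough to elute the very long chain acylceramides.

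In each batch, include three unused tapes taken through everything, a process blank without tape, and a pooled extract injected every eight or so samples. Keep untargeted features that are at least five times the tape blank. Spike blank tapes before and after extraction to estimate recovery, and compare the latter with neat standards for suppression. Strips lift different amounts of skin, so normalize to an optical protein reading taken before extraction, or report ceramides as proportions of the total.

Before your slot, compare methanol with 1:1 methanol/IPA on blank tapes and adjacent forearm strips. Choose the mix if it improves acylceramide signal without much more background, and add ten minutes of sonication if both are weak.

Test your caps too, by piercing them as often as the robot will and then shaking with solvent. Pierced PTFE/silicone septa leach siloxanes (peaks 74.02 apart) into MTBE, though alcohols may extract less. If you see them, use plain PTFE discs with a conical side-port needle, since blunt needles can core them. The discs don't reseal, so weigh pierced vials to check for leaks and evaporation, and keep waiting vials cool.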